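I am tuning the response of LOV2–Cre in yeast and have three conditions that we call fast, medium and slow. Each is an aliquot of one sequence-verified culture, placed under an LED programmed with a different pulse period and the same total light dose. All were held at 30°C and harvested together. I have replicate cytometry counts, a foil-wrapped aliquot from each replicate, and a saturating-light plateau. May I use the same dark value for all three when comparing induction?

Yes, you may. Separate baselines become essential when the protein itself is retuned. Mutations that hasten or delay LOV2 recovery can increase activity in darkness, and they may shift a fusion's deactivation much less than expected. Findings on that differ among labs, so any future mutant would need checking against its own unlit sample.

Your three conditions come from one culture and contain the same protein. Only the lamp program differs, and whatever excision occurred before the split is common to all of them. The wrapped aliquot, harvested at the same time, is the right baseline.

Go ahead with the ordinary analysis. Within each replicate, take the fluorescent fraction of the wrapped aliquot as dark and the saturating plateau as the ceiling. Calculate (light − dark)/(ceiling − dark) for each program. Plot those values against pulse period, show the spread among replicates, and state the dark fraction alongside. Since dose, temperature and growth time match, you can attribute reproducible differences to pulse timing and select the program that suits your experiment.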